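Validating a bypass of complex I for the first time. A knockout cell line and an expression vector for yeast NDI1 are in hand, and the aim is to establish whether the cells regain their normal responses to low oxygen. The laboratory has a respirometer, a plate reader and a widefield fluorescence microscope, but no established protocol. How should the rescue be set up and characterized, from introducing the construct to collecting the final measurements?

Confirm that NDI1 restores respiration before testing hypoxia.

1. Introduce NDI1 or empty vector into knockout and parental cells, ideally by lentivirus. Select with 1 mM pyruvate and 50 µg/mL uridine present to protect unrescued cells.
2. Confirm mitochondrial localization by immunostaining.
3. Measure oxygen consumption. Rescued respiration should resist 0.5 µM rotenone but stop with 1 µM antimycin A.
4. Check growth in galactose on the plate reader. Recovery may be partial because NDI1 pumps no protons.
5. Compare air with 1% oxygen in a gassed chamber, measuring HIF-1α staining at four hours and VEGF release at 24. Fix immediately, since HIF-1α decays within minutes, and include 1 mM DMOG as a positive control. For acutely responding cells, image calcium instead.

Collect three independent experiments, normalizing to cell number.

If you also plan to image acute ROS responses, use a GFP-free NDI1 vector and include matrix-targeted roGFP. NDI1 faces the matrix and may alter ROS there even when other responses look normal.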